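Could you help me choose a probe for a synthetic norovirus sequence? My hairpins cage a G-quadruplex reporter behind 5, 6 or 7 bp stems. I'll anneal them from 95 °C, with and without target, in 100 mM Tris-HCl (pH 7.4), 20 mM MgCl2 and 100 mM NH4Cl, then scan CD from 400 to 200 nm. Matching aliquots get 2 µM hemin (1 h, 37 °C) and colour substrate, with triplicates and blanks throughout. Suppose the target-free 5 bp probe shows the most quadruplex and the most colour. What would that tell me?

A caged probe should stay dark until its target opens the stem. Without target, the hairpin competes with the quadruplex for the same guanines, and a shorter stem competes less well. Ammonium supports quadruplex folding and peroxidase activity, while magnesium stabilises the stem, so both states are accessible in this buffer.

One concern is that CD is measured without hemin, whereas colour is measured with it. Hemin binds quadruplexes and could pull some hairpins open during the hour at 37 °C. To mislead the choice, however, it would have to reorder the probes or create the apparent leak by itself. Here the 5 bp probe already shows the most quadruplex without hemin, and the colour agrees. Since the probes share a reporter, any pull should act most readily on the weakest cage. Hemin may enlarge the leak, so CD cannot give the exact folded fraction in the assay, but the ranking stands.

A second concern is spectral. Tris and chloride absorb strongly near 200 nm, making the bottom of the scan unreliable, and duplex DNA contributes near the quadruplex bands. However, the useful parallel-quadruplex features, positive near 260 nm and negative near 240 nm, lie well clear of the buffer cutoff. One or two extra base pairs should change the duplex contribution only modestly, and would not explain the matching colour.

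The result would therefore mean that the 5 bp stem cages the reporter least effectively, allowing active quadruplex to form without target and giving the highest background. The better candidates are the 6 and 7 bp probes, and the choice should go to whichever gives the larger blank-corrected ratio of colour with target to colour without it. The 6 bp stem is the likely compromise if the 7 bp stem suppresses the target response, while 7 bp is preferable if it opens equally well.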